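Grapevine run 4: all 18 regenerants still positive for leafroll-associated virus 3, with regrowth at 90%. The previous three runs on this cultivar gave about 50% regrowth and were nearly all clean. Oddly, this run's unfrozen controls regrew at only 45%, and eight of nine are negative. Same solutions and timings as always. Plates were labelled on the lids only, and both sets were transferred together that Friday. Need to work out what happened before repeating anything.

Most likely the frozen and control lids were swapped during Friday's transfer. Both results fit the opposite label: 45% regrowth and mostly clean matches my earlier frozen tips, while 90% and all infected is what controls should give. Failed freezing wouldn't explain clean controls.

I'll check plate counts, positions and any photographs from before Friday, looking for the bleaching and delayed growth of frozen tips. Then I'll resample both sets for RT-PCR. If the virus results hold, that supports swapped plates over a sampling mix-up.

Meanwhile, I'll isolate the eight negatives, record their treatment as uncertain, and retest after acclimatisation and dormancy. Run 4 stays out of the efficacy figures and only needs repeating if I need the replicate. From now on, I'll label bases and transfer one treatment at a time.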